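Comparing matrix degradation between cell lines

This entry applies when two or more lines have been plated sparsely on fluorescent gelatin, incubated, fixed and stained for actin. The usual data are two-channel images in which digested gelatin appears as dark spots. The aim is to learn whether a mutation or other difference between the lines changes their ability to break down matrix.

1. Match density and incubation time across at least three independent experiments, because more cells release more enzyme. Avoid crowded cultures, which leave too little open gelatin.
2. Incubate one coverslip without cells. Bare patches on seeded coverslips cannot serve as blanks, as they may be digested.
3. Make a filled actin mask and, working blind, assign each spot to inside or outside. Vesicle-borne protease acts at a distance and may vary much more than local digestion. Under-cell scoring misses it, and totals understate it.
4. Record the percentage of cells with underlying spots and the inside spots per degrading cell. These distinguish how many cells degrade from how intensely they do so.
5. Record outside spots ÷ (field area − mask area), since fields differ in exposed surface. If this does not exceed the blank, step 4 suffices.
6. Measure live-cell speed on identical gelatin, because outside spots may be footprints and speed depends on substrate. Extra spots from a line that is no faster probably do not reflect extra travel.
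7. Claim secretion only after detecting the protease in medium and vesicles and testing its depletion, because fixed images cannot establish the source.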